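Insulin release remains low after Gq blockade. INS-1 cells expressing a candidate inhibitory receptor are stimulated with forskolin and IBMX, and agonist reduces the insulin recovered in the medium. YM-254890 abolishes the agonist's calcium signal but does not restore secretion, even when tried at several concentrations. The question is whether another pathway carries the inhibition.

The inhibitor may be hiding its own rescue. It suppresses forskolin/IBMX-induced GLP-1 secretion in GLUTag cells, and dropping to 100 nM does not cure this. Secretion induced by 300 nM phorbol 12-myristate 13-acetate (PMA) escapes.

Because insulin-secreting cells may differ, first compare each stimulus with and without YM-254890, leaving out agonist. Switch to PMA if it is spared and still reveals the receptor's inhibition. Divide agonist values by stimulus-only values from the same pretreatment. A ratio that moves toward one under YM-254890 points to Gq.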